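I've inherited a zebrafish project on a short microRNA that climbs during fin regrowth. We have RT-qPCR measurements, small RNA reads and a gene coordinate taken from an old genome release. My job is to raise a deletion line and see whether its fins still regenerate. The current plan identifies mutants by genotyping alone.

That coordinate may not be the only source, because old assemblies leave out most ribosomal repeats. In humans, miR-1275 and miR-4466 match both chromosome 6 and transcribed repeats. I'll search the most complete zebrafish assembly, including a whole ribosomal unit, using the mature sequence. Any hits are just leads, since transcription needn't produce mature RNA and the deletion could still remove everything. The human evidence is contested and may not apply to fish. Before interpreting regrowth, I'll compare mature RNA in fins from sequence-confirmed mutants and their wild-type siblings.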